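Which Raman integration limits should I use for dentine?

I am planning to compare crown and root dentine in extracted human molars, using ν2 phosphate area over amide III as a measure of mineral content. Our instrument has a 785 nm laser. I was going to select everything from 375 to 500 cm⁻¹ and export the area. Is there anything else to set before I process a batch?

Best answer: Inspect 380–410 cm⁻¹ in a good averaged spectrum first. In bovine cortical bone and human femur and maxilla measured at 633 nm, that stretch holds an organic-matrix shoulder centred near 393 cm⁻¹. Whether it appears in your dentine at 785 nm needs checking. If it does, your selection will credit it to mineral and exaggerate the ratio.

Keep baseline points out of that stretch, because a baseline drawn through a shoulder can cut into the phosphate band.

The approach suggested for bone is to fit your 375–500 cm⁻¹ range with five Gaussians. One, near 392 cm⁻¹, takes the shoulder and is left out of the total. The other four add up to the phosphate area. It describes high-resolution averages, so test its stability before batch-fitting individual dentine spectra, for example by varying the starting values. Bone also has organic signal directly under ν2, which those four components may include.

If the fit is stable, use it for crown and root alike. Otherwise, integrate only 410–460 cm⁻¹ throughout.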